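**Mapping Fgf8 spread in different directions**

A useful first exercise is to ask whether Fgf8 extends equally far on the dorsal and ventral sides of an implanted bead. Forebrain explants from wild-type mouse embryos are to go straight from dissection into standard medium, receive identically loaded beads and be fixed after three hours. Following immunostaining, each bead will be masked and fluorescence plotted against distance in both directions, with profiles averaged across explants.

Masking is appropriate here. It becomes misleading when a treatment makes one group's beads run down faster, as heparanase does in embryonic mouse forebrain, where Fgf8 bead signal drops by about half within four hours. These explants are all untreated wild type, in which both bead and gradient remain steady from one to four hours. The source can reasonably be regarded as constant.

Stain the sections together, image at one unsaturated exposure and subtract background. Then mask the beads and compare dorsal with ventral profiles at the single time planned.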